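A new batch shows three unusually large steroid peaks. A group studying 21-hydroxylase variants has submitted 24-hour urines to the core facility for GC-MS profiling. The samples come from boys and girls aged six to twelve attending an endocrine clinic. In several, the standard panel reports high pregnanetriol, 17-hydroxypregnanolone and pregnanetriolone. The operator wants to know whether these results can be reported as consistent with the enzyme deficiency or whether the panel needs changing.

Keep the standard panel and confirm the result in the usual way. A change of target is needed when the urine comes from adult mice. Their adrenals lack CYP17A1, so progesterone accumulates and is heavily hydroxylated before excretion. The marker then is tetrahydroprogesterone with three additional hydroxyls, which a panel built around human metabolism can miss.

These samples come from children. Human adrenals express CYP17A1, so a block at 21-hydroxylase raises 17-hydroxyprogesterone. Pregnanetriol and 17-hydroxypregnanolone are its expected metabolites, and pregnanetriolone arises from it through 21-deoxycortisol. The panel is measuring the right compounds.

1. Check the blank, internal standard recovery and quality control samples to exclude carryover or a fault in hydrolysis or derivatization.
2. Confirm each of the three peaks against an authentic standard, using retention time and qualifier ion ratios.
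3. If a peak exceeds the calibration range, repeat the preparation with less urine.
4. Confirm that the collection was complete, and multiply each concentration by the 24-hour volume to obtain daily excretion.
5. Divide each marker by the sum of tetrahydrocortisone, tetrahydrocortisol and 5α-tetrahydrocortisol. These ratios express the buildup of precursor relative to cortisol output.
6. Compare excretion and ratios with the laboratory's reference intervals for age and sex. Record any glucocorticoid treatment, since it can suppress the precursors, and hydrocortisone also adds to the cortisol metabolites.
7. If the checks pass and the values remain high, report a pattern consistent with 21-hydroxylase deficiency. Refer it to the responsible clinician for interpretation alongside serum 17-hydroxyprogesterone and, where indicated, CYP21A2 testing.

There is no reason to hold this batch for a search for the mouse metabolite.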